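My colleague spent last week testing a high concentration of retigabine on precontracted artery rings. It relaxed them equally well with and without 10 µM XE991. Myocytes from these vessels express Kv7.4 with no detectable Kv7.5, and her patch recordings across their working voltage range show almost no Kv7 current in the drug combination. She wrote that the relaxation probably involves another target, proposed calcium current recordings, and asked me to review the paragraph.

How much current survives XE991 depends on the Kv7 subunit carrying it. Where channels contain Kv7.5, the usual 10 µM leaves about half, and retigabine can enlarge that remainder beyond the original current. In such a vessel, relaxation despite the blocker would be weak evidence for a second target.

I therefore looked at her expression data and recordings first. Her cells use Kv7.4, which is well blocked at this dose and recovers very little with retigabine. Experience varies between laboratories, so anyone making this argument should check the current in their own tissue. She has done so, and it stays suppressed with both drugs present. Restored Kv7 current cannot reasonably account for relaxation of unchanged size.

Her conclusion stands, and I approved the paragraph as written. She should proceed to measure calcium current with and without retigabine, using the concentration applied to the rings and a matched vehicle control. That will test her candidate directly, since the tension data alone do not identify the other target.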